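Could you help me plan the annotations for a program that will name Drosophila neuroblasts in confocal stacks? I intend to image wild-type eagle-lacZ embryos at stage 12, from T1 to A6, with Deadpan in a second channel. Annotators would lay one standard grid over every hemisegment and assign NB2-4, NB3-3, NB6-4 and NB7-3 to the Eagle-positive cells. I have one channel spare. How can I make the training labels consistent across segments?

Give the spare channel to Msh, and allow a fifth label. Thoracic hemisegments at this stage contain five Eagle-positive neuroblasts, while abdominal ones contain four. The additional cell sits where your grid expects NB3-3, with the real NB3-3 just lateral to it. Your annotators would consistently misname it, and the program would learn their mistake.

Why does the abdomen lack this cell? The Hox genes Ubx and abd-A exclude it. That is established, although your labelling rule depends only on markers and neighbours.

Have annotators work through the Eagle-positive, Deadpan-positive cells in this order:

1. Label the rear pair NB6-4 and NB7-3.
2. Label the remaining Msh-negative cell NB3-3.
3. Label the Msh-positive cell lateral to it NB2-4.
4. In the thorax, label the Msh-positive cell immediately medial to NB3-3 as NB3-4.

That last name is provisional and other maps use it differently, so store marker states with every label. Train on five classes in the thorax and four in the abdomen.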